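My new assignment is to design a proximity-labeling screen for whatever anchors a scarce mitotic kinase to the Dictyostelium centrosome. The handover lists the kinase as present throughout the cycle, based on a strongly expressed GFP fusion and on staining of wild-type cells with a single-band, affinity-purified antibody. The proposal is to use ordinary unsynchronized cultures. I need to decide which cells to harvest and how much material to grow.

Constant labeling can come from true residence, but it can also come from surplus fusion binding out of turn and an antibody recognizing a permanent coiled-coil protein of similar size. These would agree while both were misleading. If the kinase stays only minutes in an eight-hour cycle, roughly one cell in a hundred would have it docked, and my screen would mostly sample the wrong state. I need the timing first.

I will build a knock-in with codon-optimized mNeonGreen and a resistance cassette between two arms: the last 500–700 coding base pairs without the stop, and 500–700 base pairs downstream. The fusion gets no added promoter. After transforming linear DNA, I will confirm replacement by genomic PCR. If it is too faint, I will double the tag, using a flexible linker and different codons, and keep expression native.

Next I will introduce red tubulin, leave log-phase cells overnight in low-fluorescence medium and refresh it with 2 mg/mL ascorbic acid. On the spinning disk, I will follow random fields for a couple of hours, taking about ten slices 0.3 µm apart every 15 seconds.

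My clock starts when interphase microtubules break down. Spindle elongation gives A and cytokinesis gives C. Each gain or loss of signal at t becomes t/A if early or (t−A)/(C−A) if late, summarized by mean, standard deviation and cell count.

Growth, development and mitotic duration should match the parent, and the share of positive cells should approximate the share of the cycle occupied. I will also stain depleted cells if feasible, since cross-reaction is merely a suspicion.

If a healthy line shows continuous residence, unsynchronized cultures will do. If it shows a short window, I will enrich for that stage, scale the cultures accordingly and record the kinase as "not detectable" at other times.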